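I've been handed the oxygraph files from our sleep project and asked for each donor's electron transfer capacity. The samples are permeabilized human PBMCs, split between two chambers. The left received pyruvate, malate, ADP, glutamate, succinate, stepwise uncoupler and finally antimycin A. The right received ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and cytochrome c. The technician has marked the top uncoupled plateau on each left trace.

Seeing octanoylcarnitine makes me check where it went. When it is injected into uncoupled PBMCs running on NADH-linked substrates and succinate, it can pull respiration down and leave a falsely low maximum. Here it only entered the right chamber, which measures fatty acid oxidation under ADP stimulation. The cells on the left never encountered it, so the technician's marks stand.

I'll take each marked plateau, subtract that chamber's rate after antimycin A, and express the difference per million cells. Those values can go straight into the donor table.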